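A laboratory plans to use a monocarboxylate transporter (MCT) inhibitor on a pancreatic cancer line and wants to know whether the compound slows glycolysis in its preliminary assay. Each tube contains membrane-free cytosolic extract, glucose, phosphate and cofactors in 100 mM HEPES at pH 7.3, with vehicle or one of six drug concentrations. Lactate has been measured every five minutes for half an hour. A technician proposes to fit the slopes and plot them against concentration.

The technician's plan is sound.

In living cells, a plot against dose would leave much unresolved. Lactate accumulates behind partly inhibited transporters and can drive export back towards normal, as it does in pancreatic cancer lines. A small fall in intracellular pH can also slow glycolysis and imitate an export limit. Such experiments call for sustained flux to be compared with measured permeability while intracellular pH is followed.

These tubes, however, contain membrane-free extract. Lactate forms in the very solution that is sampled, so there is no export step and no compartment in which it can be trapped. The enzymes also sit directly in strong buffer. The slope is simply the production rate, and the ordinary analysis applies.

1. Convert the readings to lactate concentrations with a standard curve prepared in the reaction buffer.
2. Plot concentration against time for each tube, and fit a straight line over the linear portion.
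3. Multiply each slope by the reaction volume and divide by the amount of extract protein.
4. Express each rate as a fraction of the vehicle rate from the same extract.
5. Plot these fractions against drug concentration, showing the variation between replicates. Fit an inhibition curve if the decline is large enough to define one.

A flat plot means that the compound has no detectable effect on the conversion of glucose to lactate under these conditions. A falling plot, provided the usual assay blanks are clean, means that it inhibits something in the soluble system, independently of transport.

Report the result as applying to the extract. Findings in intact cells vary between laboratories and cell types, so the response of the living line will need its own check. The present question can be answered from the data in hand.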